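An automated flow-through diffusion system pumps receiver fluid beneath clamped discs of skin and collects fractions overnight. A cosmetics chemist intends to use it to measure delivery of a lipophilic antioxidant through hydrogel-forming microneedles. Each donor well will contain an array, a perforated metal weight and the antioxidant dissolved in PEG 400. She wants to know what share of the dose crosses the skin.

A hasty report would take blank fractions to mean that the antioxidant cannot permeate, when the needles may simply have left the skin.

Work backwards from a fraction. Its antioxidant travelled through hydrated polymer. That polymer was hydrated by tissue, since PEG 400 scarcely swells it. Hydration needs sustained insertion, which a free-standing weight under liquid cannot guarantee. Pumping the receiver changes none of these links.

The holding force should therefore come from the cell's own clamp, acting through something stiff and open, with clearance for the growing gel. Put a steel spacer ring about 0.5 mm thick on the skin. Over dental wax, push the array in at its centre for 30 seconds. Bridge the ring with a rigid steel grid, fit the donor and tighten the whole assembly. Afterwards, flood the grid with formulation and seal the well.

The spacer size is a tentative value borrowed from Franz cells. Adapt it to your backing, and accept a low result only if the needles are still embedded and swollen.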